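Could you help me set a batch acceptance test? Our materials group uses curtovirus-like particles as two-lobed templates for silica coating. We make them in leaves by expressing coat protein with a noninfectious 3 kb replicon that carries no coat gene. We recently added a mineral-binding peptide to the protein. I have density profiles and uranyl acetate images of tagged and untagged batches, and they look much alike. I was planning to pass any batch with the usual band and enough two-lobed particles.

Base acceptance on the junction between the lobes. Your replicon is about genome length, so it can also produce doubles, which are separate round shells probably held together by DNA. If the tag prevents the halves from fusing, a batch could contain no geminate templates and still pass your test. Its band would look normal because its protein-to-DNA ratio would barely change.

First, prepare tagged and untagged material in parallel, since doubles appear to separate during handling. Use the untagged images to agree on what a geminate looks like, requiring a straight seam from edge to edge. Expect some doubles in that control too.

Next, have a colleague score coded images for straight-seamed geminates (G), pairs with two rounded outlines (D) and singles (I), listing uncertain objects separately. Calculate G/(G + D + I) and G/(G + D), and accept batches within the range of your untagged preparations.

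This safeguard is unvalidated, and the effect of your tag is unknown. Check your first assignments by comparing two-dimensional class averages with a known geminate structure.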